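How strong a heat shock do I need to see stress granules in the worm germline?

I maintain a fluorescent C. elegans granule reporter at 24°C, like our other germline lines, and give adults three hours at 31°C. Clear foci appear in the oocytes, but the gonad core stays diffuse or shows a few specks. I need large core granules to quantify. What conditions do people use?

Most people would reach for a hotter or longer shock, but look at your growth temperature first. Worms raised at 24°C seldom form large core granules under this treatment, whereas the great majority raised at 20°C do. Oocyte foci and heat-shock reporter induction survive warm rearing, which makes the animals seem fully responsive.

Start a fresh batch and keep it fed at 20°C from hatching, as a short spell back in the cool may not be enough. If your reporter silences there, switch to a TIAR-1 knock-in or CGH-1 antibody staining. Pick mid-L4s, wait 18–20 hours at 20°C, and repeat your three hours at 31°C with sealed, seeded plates in a water bath. Image at once alongside unheated siblings, leaving perinuclear P granules out of the count.

If the cores still fail, verify the genotype, since they need functional tiar-1. The rearing effect is documented only for this heat regimen, so carry a plate from your 24°C stock through the same run to see whether it explains your result.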